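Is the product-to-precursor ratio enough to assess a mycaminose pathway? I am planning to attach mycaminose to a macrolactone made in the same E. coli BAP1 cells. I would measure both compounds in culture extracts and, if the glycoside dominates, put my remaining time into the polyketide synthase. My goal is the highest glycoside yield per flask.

No, because a ratio says nothing about how much polyketide the cells have stopped making. With desosamine, installing the sugar pathway can cost all but a few percent of molar output while glycosylation appears complete. Deleting native pathways that tap the same TDP-sugar precursor then boosts titre upwards of tenfold. This holds for narbomycin in shaken cultures of K207-3, and whether it extends to mycaminose in BAP1 is something you'll need to find out.

Add an empty-vector control in place of your sugar plasmid, on the same antibiotics. Calibrate glycoside and aglycone individually, check extraction efficiency and cell density, and compare their combined molar concentration between strains.

Good, similar totals mean little has been lost. Then tackle the synthase if conversion is complete, or sugar supply and the transferase if it isn't. Two very poor totals mean the synthase needs fixing before you repeat the comparison. If only the sugar strain is poor, try deleting rmlC, wecD, wecE, vioA and vioB, however good your ratio looks. Switch hosts if the mutant beats its parent on absolute glycoside titre.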